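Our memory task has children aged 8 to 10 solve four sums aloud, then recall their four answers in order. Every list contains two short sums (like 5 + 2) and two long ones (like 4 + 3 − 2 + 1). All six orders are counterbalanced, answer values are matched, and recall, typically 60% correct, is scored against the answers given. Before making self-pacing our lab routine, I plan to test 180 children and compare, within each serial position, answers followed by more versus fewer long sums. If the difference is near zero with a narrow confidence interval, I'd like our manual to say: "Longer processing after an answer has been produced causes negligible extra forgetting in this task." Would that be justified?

For that sentence to hold, the task must be able to reveal forgetting, and your comparison must isolate what happens after an answer. The first part looks fine. Recall at 60% leaves room to move, matched values deal with some numbers being more memorable, and scoring against the spoken answers stops arithmetic errors counting as forgetting. Children might use self-paced pauses to rehearse, but that is legitimately part of "this task".

So does "followed by more long sums" mean only that? Let's write out the orders, with S for short and L for long: SSLL, SLSL, SLLS, LSSL, LSLS and LLSS. A first answer followed by two long sums always came from a short sum, while one followed by a single long sum always came from a long one. We've changed how the answer was produced as well as what followed it.

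Perhaps the second position rescues us, since we can hold its own sum constant. Compare SSLL with LSSL. The second answer has an extra long sum after it in one list, but an extra long sum before it in the other. The third position involves the same sort of trade, and nothing follows the fourth. With exactly two long sums per list, every extra one afterwards means one fewer up to that point, and neither counterbalancing nor regression can separate the two.

That would be harmless if earlier and current sums had no effect on remembering an answer. Can we assume so? Long sums generate intermediate totals that could compete at recall, and a child struggling to retain earlier answers may encode the new one less well. Suppose a long sum costs five percentage points wherever it occurs. Your difference would be zero despite a real cost of later processing, and 180 children would simply estimate that zero precisely. Recall at the fourth position can't settle the matter either, because its own sum trades off against the preceding ones.

So the sentence would not be justified, even with a narrow interval. Before testing, let each position be short or long independently, giving sixteen orders. Then compare lists that match up to and including the target sum but differ in the number of long sums afterwards. A tight result near zero there would support your wording.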